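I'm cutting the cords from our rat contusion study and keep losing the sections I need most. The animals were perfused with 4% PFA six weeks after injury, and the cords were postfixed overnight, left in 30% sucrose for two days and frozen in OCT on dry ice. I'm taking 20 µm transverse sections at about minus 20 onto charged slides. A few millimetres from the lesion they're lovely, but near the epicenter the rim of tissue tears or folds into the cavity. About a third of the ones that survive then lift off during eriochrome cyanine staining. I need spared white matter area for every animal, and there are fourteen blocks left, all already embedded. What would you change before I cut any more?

I'd switch to tape transfer through the lesion and dry the slides much longer. At six weeks, a rat epicenter is a thin rim around a cavity that OCT rarely fills, so it has little support during cutting and little area to grip the glass. Practise on a spare injured cord or your least critical block first.

For the tearing, try these in order:

- Use a tape system such as CryoJane, or Kawamoto film, to hold the rim in place. Check that it tolerates your staining and clearing reagents.
- Without tape, cut at 30 µm with a fresh blade, an anti-roll plate and a slow stroke. Equilibrate blocks for 30 minutes, then go a few degrees warmer if the rim cracks, or colder if it crumples. Recheck differentiation time at the new thickness.
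- When an empty cavity opens, fill it with a little cold OCT and let it freeze, repeating as needed.
- If the rim is full of ice holes, thaw one block in 30% sucrose, leave it until it sinks, soak overnight in equal parts sucrose solution and OCT, and refreeze in chilled isopentane. Keep this as a last resort, since thawing risks further damage.

For the lifting, make these changes together:

- Use gelatin-subbed or Superfrost Plus Gold slides for untaped sections.
- Dry for 30 to 60 minutes at 37°C, then overnight at room temperature.
- Fix slides in 4% PFA for ten minutes before staining, and rinse in still baths.
- If you differentiate in ammonium hydroxide, try ferric ammonium sulfate, since alkali loosens sections.

Collect every section into five or ten alternating series, log losses so distances stay correct, and stain one series at a time. A neighbour can then replace any lost section. Photograph the block face at each sampling level too, as a record of the rim's shape. Avoid simply measuring the nearest intact level, because that overestimates sparing in the worst injuries.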